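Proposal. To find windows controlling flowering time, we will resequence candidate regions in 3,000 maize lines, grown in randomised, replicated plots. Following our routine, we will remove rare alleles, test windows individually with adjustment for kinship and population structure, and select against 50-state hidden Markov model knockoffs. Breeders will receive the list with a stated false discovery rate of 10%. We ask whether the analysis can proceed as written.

Review. Field variation would be most readers' first concern, but randomised replication deals with it. Mine is that interdependent predictors are each examined in isolation, with model-made replicas as the yardstick. A predictor that does nothing still echoes the effects of those it travels with. If the model loosens those connections, the replica's echo is fainter, and the difference passes for a discovery.

Here, windows sharing haplotypes with a flowering allele could defeat their knockoffs too often. Breeders would then pursue more empty windows than the stated rate implies.

In human sequence, this generator can exceed its target when windows are ranked by marginal p-values, probably for that reason. Neither 50 states nor removing rare alleles is a safeguard, whereas sequential regression knockoffs stay within the target. That knowledge comes from simulation, and maize has its own linkage patterns, so here I can only suspect the problem.

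Before proceeding, test the generator together with your kinship-adjusted score. Simulate several hundred traits on these lines, with known causal variants and realistic effects, and average the proportion of selected windows that contain none, entering zero when nothing is selected. Do likewise with five joint sets of sequential knockoffs, made by regressing each variant on correlated neighbours outside its linkage cluster and their existing knockoffs, then adding permuted residuals to the predictions. Adopt a combination that stays within 10%. If neither does, give the breeders the simulated rate.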